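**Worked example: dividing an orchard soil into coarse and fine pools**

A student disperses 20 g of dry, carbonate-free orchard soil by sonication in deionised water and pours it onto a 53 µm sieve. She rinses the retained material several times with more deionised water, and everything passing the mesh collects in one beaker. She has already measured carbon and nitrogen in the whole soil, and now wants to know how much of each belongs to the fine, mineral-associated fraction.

Rinsing strips carbon from a mineral fraction when a dense sodium solution has saturated it and the washings are then thrown away. As the salt concentration falls, organic matter is mobilised and poured off. That is why pellets from sodium iodide or polytungstate are dried unwashed for carbon budgets.

This soil has met only deionised water. It carries no added sodium and no reagent residue, and the rinses end up in the beaker with the fine fraction. The student should therefore carry on as usual, rinsing until the water runs clear, since incomplete sieving would leave fine particles in the coarse pool.

She then dries the entire contents of the beaker, and separately the material on the sieve, to constant mass at about 50 °C. Each fraction is weighed, ground and analysed.

Pool C (g/kg soil) = fraction C (g/kg) × fraction mass (g) / 20 g.

Nitrogen is calculated in the same way. Any water-soluble matter is counted with the fine pool, and the two pools together should come close to the whole-soil values.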